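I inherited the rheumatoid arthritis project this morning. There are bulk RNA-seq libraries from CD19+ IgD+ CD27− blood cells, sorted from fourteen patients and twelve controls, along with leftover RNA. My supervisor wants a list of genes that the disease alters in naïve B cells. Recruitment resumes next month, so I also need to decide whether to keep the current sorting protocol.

I should reconstruct each donor's receptors and count mutations before comparing expression. If coverage is poor, I'll sequence them from the leftover RNA. This gate can admit memory cells, and an unequal share would put memory genes on my disease list. Post-sort plots cannot settle that, since they reuse the selecting markers.

How worried should I be? Reports conflict. Gating CITE-seq data can leave roughly 30% memory cells, yet limited evidence suggests physical sorts are mostly unmutated. Nobody knows why, so I need our own numbers.

I'll tally switched or substantially mutated sequences per donor, remembering that plasmablasts inflate read fractions. A couple of mutations won't count as proof of memory, especially in arthritis. If the groups differ, I'll rerun the model with that tally as a covariate and see which genes survive.

Next month's protocol stays unless I find contamination. Extra CD20, CD21 and CD24 gates cost cells, have been tried only computationally, and are untested in autoimmunity. Even with them, I would still have to check for disease confounding.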